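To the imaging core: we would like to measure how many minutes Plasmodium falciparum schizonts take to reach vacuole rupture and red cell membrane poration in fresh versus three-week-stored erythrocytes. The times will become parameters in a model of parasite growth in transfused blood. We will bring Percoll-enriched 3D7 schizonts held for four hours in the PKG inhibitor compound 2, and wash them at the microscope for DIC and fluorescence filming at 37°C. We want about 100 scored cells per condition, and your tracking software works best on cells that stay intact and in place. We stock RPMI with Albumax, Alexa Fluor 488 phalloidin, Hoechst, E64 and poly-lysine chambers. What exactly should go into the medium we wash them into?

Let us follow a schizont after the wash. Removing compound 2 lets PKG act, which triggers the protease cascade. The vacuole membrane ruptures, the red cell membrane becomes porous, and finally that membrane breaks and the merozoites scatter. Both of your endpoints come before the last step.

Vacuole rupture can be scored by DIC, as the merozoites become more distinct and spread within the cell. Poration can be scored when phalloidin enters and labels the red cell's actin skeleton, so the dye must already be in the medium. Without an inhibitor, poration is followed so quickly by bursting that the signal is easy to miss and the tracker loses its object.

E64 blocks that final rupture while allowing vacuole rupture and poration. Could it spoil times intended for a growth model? It could, because seeing an event occur under a drug says nothing about its speed. A broad protease inhibitor may have targets earlier in the cascade than the step it visibly stops. That is as far as deduction goes. It has been observed experimentally that E64 can make vacuole rupture and poration substantially later and blur differences between samples, though not every laboratory finds this.

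What would you lose by leaving it out? Vacuole rupture is still visible before the cell bursts. Poration may be too brief to catch in some cells, but it then lies between two events you can see, usually close together. Some manual scoring is a reasonable price for undistorted times. Hoechst reports neither event, so it can go too.

I would use RPMI with 0.5 percent Albumax and 150 nanomolar Alexa Fluor 488 phalloidin, warmed to 37°C, without E64, Hoechst or compound 2. Start the clock at washout, begin rapid filming within about four minutes, and record bursting as the latest possible poration time when the dye signal is missed. I am confident in that choice. A separate E64 chamber, kept out of the model data, will show whether the inhibitor slows your own parasites.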